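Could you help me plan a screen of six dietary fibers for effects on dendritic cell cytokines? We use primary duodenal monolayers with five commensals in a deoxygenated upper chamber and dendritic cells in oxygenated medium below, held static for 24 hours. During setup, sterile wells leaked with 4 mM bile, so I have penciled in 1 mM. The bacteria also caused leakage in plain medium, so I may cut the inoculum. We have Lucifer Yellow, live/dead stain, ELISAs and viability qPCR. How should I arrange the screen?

Before changing either amount, test 4 mM bile together with your original inoculum. Neither setup test examined that condition. Bile can kill sterile hypoxic epithelium, and unchecked commensals can overgrow it, yet the combination can leave it healthy. At 1 mM, you might end up ranking fibers by their effects on overgrowth and injury.

1. Run one pilot with dendritic cells and your final oxygen conditions. Test 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, each with and without the consortium. Include sterile wells in air at 0 and 4 mM to reveal oxygen's contribution.
2. At 24 hours, stain for live and dead cells, since appearance alone can hide a dead monolayer. Calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration).
3. Measure basal TNF-α and IL-10, and quantify each strain by viability qPCR. Check that damaged combination wells really received live bacteria.
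4. Judge the combination wells against hypoxic wells with neither addition, using replicate scatter to set margins. Wells with only bile or only bacteria are allowed to fail.
5. Adopt the passing dose nearest the fasted level of 4 mM. Do not lower it without testing. Loss of a bile-sensitive strain disqualifies a dose only if you need that strain, perhaps as a fiber degrader.
6. Screen the fibers at that dose, randomizing positions and including fiber-free wells with bile and bacteria on every plate. Compare cytokines with those wells within each donor. Keep measuring viability, leakage and strain abundance, because fiber may shift bacterial growth.

The evidence for this mutual protection is narrow and its mechanism is unknown, so repeat the pilot for every donor and consortium. Do not count on it near 12 mM, and retest if you introduce flow, longer exposures or strong bile deconjugators.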